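Seeing an antibody stain vanish from the rims of ageing Toxoplasma cysts, one might hastily report that the protein relocates. In fact, detergent included throughout staining to let antibodies in can wash this membrane-associated protein away from the edge.

Similarly, precipitation and urea are used to unfold proteins for delivery into isolated mitochondria. They can reduce the delivery of strongly targeted proteins, probably because accompanying helper proteins are lost. Each treatment seems to reach past its purpose and detach something lightly held.

**Exercise**

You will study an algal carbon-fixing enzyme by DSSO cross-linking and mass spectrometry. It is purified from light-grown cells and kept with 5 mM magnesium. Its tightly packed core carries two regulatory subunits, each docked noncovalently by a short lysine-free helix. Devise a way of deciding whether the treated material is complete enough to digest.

**Solution**

Any check must preserve the lightest attachment, or it will report losses of its own making. The regulatory subunits resemble the rim protein and the helpers, while modification plus a native gel would be the overreaching treatment. Bare cores on that gel could make you reject complete enzyme.

DSSO-treated complexes can dissociate during native electrophoresis yet stay assembled in solution, perhaps because an interface is weakened without being bridged. That is only a suspicion for this enzyme, so let a solution measurement decide. Compare quenched and untreated samples by size exclusion, at similar concentrations in physiological buffer with magnesium. Choose a resin resolving complete enzyme from bare core and aggregates, and digest the peak matching intact control. Don't require links to the regulatory subunits, since their docking helices offer no lysines.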